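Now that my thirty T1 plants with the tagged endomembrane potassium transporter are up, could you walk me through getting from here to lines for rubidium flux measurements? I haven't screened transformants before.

Aim for three independent, single-locus homozygous lines. Assuming Arabidopsis, that takes about five to six months.

Confirm the T1s by PCR, check the tag by blot or fluorescence, and collect seed separately from ten to twelve expressors. Plate about 100 T2 seeds each on selection and keep families segregating 3:1. Grow ten survivors per family, then choose those whose T3 seedlings are all resistant.

Favor full-length, correctly localized protein with transcript levels near wild type, ideally from the native promoter. In bright lines, a faint fraction can reach the plasma membrane and may distort fluxes even when growth is rescued, so check against a cell outline stain and analyze them separately. Recheck in T3 for silencing, and confirm rescue if you transformed a mutant.

Bulk seed alongside the untransformed parent and assay without selection. Meanwhile, pilot rubidium loading and washout on T2s, because an endomembrane transporter may alter retention more than initial uptake.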